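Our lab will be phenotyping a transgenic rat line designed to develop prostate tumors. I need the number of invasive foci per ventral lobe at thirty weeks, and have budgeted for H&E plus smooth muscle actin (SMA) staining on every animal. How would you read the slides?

Watch for something known from Lo-MYC mice: cribriform intraepithelial lesions often become nearly SMA-negative while keeping basal cells, so SMA alone can overcall cancer. Whether complete local loss there marks incipient invasion is unsettled, and the mouse criteria aren't validated for rats.

As a first approach, add p63 on adjacent sections and check whether your SMA-poor glands actually extend into stroma. Count only those that do. List small buds as apparent microinvasion regardless of p63, and separately list infiltrating glands lacking basal cells at two depths as unequivocal carcinoma.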